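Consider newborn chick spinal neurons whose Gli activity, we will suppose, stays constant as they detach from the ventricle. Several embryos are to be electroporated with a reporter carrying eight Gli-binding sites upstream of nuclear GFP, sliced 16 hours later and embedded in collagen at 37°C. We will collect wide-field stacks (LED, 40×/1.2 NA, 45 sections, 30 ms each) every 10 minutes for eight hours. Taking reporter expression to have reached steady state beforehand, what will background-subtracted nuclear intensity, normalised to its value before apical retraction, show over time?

Your neuron spends the hours after electroporation accumulating GFP, then briefly cools during slicing and rewarms in collagen. Translation may dip, but GFP has a half-life of roughly a day, so the nuclear pool barely notices. Having stopped dividing, the cell no longer dilutes its plasmid either.

On the microscope, it receives 1.35 seconds of light, then nearly ten minutes of darkness, totalling about 66 seconds of exposure over eight hours. Could bleaching mimic Gli switching off? Halving the signal would require a bleaching half-time of about a minute, whereas gentle live-imaging LED settings give roughly several minutes to tens of minutes. The cell also keeps making GFP, so any loss should be slight and gradual. Neighbours that remain attached receive the same light and will show you any such drift.

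As the cell releases its apical process, its nucleus moves basally with the envelope intact. The GFP stays inside, and your 45 sections should let you follow it in focus.

You should see an approximately flat trace near 1 before, during and after retraction, at most drifting slightly downward, with no drop tied to detachment.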